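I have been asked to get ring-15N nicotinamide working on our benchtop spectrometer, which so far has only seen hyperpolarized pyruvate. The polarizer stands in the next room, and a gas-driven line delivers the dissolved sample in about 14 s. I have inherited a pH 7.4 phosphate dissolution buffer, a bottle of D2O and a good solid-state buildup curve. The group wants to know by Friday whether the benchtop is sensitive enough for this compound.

A quick neutral run would wrongly condemn the spectrometer, because this nitrogen relaxes within seconds at low field, before it arrives. D2O would not save it, and in base it appears to reduce both T1 and polarization. I will dissolve in ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, then verify pH 12–13 in the delivered liquid. The lifetime keeps growing far beyond the pKa of 3.35, so I need no protective additive or magnet along the line. Since laboratories report mixed outcomes, I will compare neutral and alkaline shots here before judging sensitivity.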